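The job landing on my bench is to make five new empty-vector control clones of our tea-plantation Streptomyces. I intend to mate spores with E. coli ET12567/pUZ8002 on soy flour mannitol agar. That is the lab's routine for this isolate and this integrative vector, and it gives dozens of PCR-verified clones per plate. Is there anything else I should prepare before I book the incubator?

The customary approach uses one agar and one donor, and its weakness is that an unsuitable pairing can make a workable strain look impossible to mate. Streptomyces sp. MC1 is the example I remember. It grows on soy flour mannitol agar, but mating there with the plasmid pSC001 produces no clones, while casein starch agar produces them. On the latter, the donor S17-1 typically gives MC1 some 10 to 30 times the yield of ET12567/pUZ8002. With an unfamiliar isolate, I would therefore set up both donors on both media.

My isolate, though, already gives dozens of verified clones per plate with this very vector, donor and agar. The failure that a comparison guards against is absent. Even if another pairing gave more, I would still pick five colonies and discard the rest.

So I need no second medium or donor. I will book the incubator, run the routine mating, and take five clones through our normal restreaking and PCR.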